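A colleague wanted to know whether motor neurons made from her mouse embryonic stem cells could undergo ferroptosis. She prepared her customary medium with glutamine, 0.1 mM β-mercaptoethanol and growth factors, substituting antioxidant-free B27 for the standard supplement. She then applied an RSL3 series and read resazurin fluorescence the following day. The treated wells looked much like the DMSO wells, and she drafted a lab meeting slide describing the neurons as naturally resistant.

The slide's conclusion is premature because β-mercaptoethanol (BME) stayed in the medium. This thiol can keep sensitive neurons alive under RSL3, even though the drug inhibits GPX4 downstream of cysteine supply. The mechanism is unsettled and not every lab sees the effect, so she should test it directly.

She should divide one differentiation between two media differing only in BME. For the arm lacking it, she must wash out the old medium, use BME-free drug dilutions and verify that DMSO-treated cells remain healthy. Both arms then receive a 24-hour twofold RSL3 series spanning 2 µM to less than 1 nM.

Each medium needs its own controls for calculating 100 × (treated − blank) / (vehicle − blank). Dividing the EC50 with BME by that without gives the protection, which is only a minimum if the BME curve never reaches 50%.

Killing that appears upon BME removal would overturn her claim. Prevention by 1 µM ferrostatin-1, together with BODIPY-C11 oxidation in cells lacking GFP, would identify it as ferroptosis.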